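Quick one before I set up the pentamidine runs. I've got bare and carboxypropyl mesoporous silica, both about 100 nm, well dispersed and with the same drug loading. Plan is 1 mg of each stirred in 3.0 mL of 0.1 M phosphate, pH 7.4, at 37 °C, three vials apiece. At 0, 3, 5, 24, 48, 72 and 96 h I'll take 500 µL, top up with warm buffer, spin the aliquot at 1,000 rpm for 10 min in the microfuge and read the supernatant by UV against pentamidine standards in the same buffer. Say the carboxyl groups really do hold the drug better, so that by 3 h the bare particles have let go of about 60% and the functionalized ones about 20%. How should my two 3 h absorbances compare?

The spin is what catches my eye. In a microfuge, 1,000 rpm is only about 100 × g, which moves 100 nm silica roughly a few tenths of a millimetre in 10 minutes. Since your particles are well dispersed, nearly all of them will stay in the supernatant, carrying their drug into the cuvette.

Free drug alone would give you about 3:1, bare over functionalized. But pentamidine inside the pores still absorbs UV, and both samples contain the same total amount, so I'd expect similar absorbances, much nearer 1:1. Scattering from roughly 0.3 mg/mL silica will raise both further, and your standards won't correct for it. Both materials could appear to have released everything, even at time zero, hiding a real difference in retention.

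Spin at around 20,000 × g for 20 minutes instead, or use a centrifugal ultrafilter after checking that free pentamidine passes through. Run drug-free particles alongside to confirm a clean baseline, and resuspend any pellet in the top-up buffer and return it. After blank subtraction, you should then see about 3:1.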